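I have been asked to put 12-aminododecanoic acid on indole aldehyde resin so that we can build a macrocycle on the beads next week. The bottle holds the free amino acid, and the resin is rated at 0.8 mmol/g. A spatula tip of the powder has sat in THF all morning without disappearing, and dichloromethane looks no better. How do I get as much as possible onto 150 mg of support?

First I need to set aside 5 g of 3 Å molecular sieve beads, because the drying agent largely decides my loading. The solvent will be 3:2 acetic acid/methanol, which works with excess amine despite protonating it. In acid I would instinctively choose trimethyl orthoformate, but that would probably cost me two thirds of the loading. The reason is unsettled and the evidence slim, so a small parallel tube would be a sensible check.

I'll dissolve 2.4 mmol of amino acid completely in 7.5 mL of glacial acetic acid, add it to the resin and sieves in 5 mL of anhydrous methanol, and shake horizontally for 18 hours at 37 °C.

Then I'll pour the suspension off the sieves, reusing its liquid to recover stragglers. Only then does NaBH3CN go in, 3.6 mmol in 2.5 mL of dry methanol, for 18 hours at room temperature. Hydrogen and possible HCN mean a vented tube, a hood and cyanide waste.

After washing away the dust, I'll Fmoc-protect the amine and measure loading by Fmoc release.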